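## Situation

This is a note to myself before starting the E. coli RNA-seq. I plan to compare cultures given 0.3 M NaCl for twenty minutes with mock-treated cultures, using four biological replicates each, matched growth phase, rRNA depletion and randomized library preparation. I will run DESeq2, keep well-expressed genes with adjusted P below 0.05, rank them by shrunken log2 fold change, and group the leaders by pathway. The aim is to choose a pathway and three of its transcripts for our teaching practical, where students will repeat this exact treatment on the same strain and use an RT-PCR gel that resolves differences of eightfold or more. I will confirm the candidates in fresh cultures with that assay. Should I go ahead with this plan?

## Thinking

What the students will finally record is a difference in band brightness between salt-treated and mock cultures. For that to appear, a transcript has to change substantially by twenty minutes, be abundant enough to amplify, and keep its difference through reverse transcription and PCR. My sequencing only has to nominate such transcripts, so where could a large reported fold change come apart from a visible one?

DESeq2 measures change relative to the bulk of genes, and salt could shift much of the transcriptome at once. That would matter if I were claiming molecules per cell. But a common scaling error moves all the fold changes together and leaves the order of the strongly induced genes essentially intact. Whether they clear eightfold on the gel is something I will see directly.

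A huge ratio could also come from a handful of reads in the mock samples, or from picking the luckiest estimates among thousands. Four replicates, the expression filter and shrinkage all work against that, and fresh cultures will not share the original luck. Ranking by fold change does overlook important genes with modest responses, but those would be useless on this gel anyway.

Could the leaders reflect a brief pulse, slowed growth, or sodium itself instead of osmotic stress? They could, but the students will use the same strain, dose and timing, so any of those responses should recur. Likewise, three leaders might belong to one operon. That would weaken a claim of independent evidence for a pathway, but for a class it simply makes agreement more likely.

That leaves the assay, where saturated PCR or leftover genomic DNA could flatten a real difference. My confirmation uses that very assay, so a candidate that fails in this way will fail before the students meet it.

From what I know of E. coli, compatible solute genes such as proV, proW and proX respond very strongly to salt, so I am confident there will be usable candidates. I will go ahead as planned.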